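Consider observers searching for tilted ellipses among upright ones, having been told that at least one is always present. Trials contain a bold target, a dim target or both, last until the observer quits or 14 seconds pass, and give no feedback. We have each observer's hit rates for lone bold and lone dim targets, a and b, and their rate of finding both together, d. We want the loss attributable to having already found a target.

Taking ab − d at face value counts instructed persistence as second-target failure. Independence predicts ab double finds per dual-target trial. The guarantee prolongs only searches that have yielded nothing, raising b from its unguaranteed value b₀ to b₀ + δ. Meanwhile a is near ceiling, and d barely moves because the first find fulfils the promise. Hence ab − d ≈ (ab₀ − d) + aδ.

To avoid the surplus aδ, tell observers that zero targets is possible and allow empty responses. Because δ is poorly established, check in a pilot that observers will quit empty-handed before the deadline.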